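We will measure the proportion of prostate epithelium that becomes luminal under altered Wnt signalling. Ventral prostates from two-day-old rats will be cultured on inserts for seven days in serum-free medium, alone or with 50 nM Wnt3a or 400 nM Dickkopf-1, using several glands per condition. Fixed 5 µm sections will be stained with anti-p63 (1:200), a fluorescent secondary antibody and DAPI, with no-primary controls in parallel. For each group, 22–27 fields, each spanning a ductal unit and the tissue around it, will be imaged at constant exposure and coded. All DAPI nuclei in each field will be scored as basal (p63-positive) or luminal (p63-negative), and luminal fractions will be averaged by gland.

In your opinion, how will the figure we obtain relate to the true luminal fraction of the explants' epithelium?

Your figure will overestimate the luminal fraction of the epithelium, probably substantially, and by an amount that may differ between treatments.

Each field includes the tissue around the duct, which in neonatal prostate is rich in mesenchyme and developing smooth muscle. Those nuclei stain with DAPI and lack p63, so your rule scores them all as luminal. As an illustration, a field with 50 basal, 50 luminal and 100 stromal nuclei would read as 75% luminal when the true epithelial value is 50%.

The error cannot be assumed to cancel between groups. Changing Wnt signalling can alter ductal growth and branching, and hence the share of each field occupied by stroma. Smaller ducts could then look like greater luminal differentiation. Coding, constant exposure and no-primary controls do not correct this misclassification.

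Co-stain with pan-cytokeratin or E-cadherin and count only nuclei within the epithelium, ideally confirming luminal identity with keratin 8 or 18. Then divide luminal nuclei by total epithelial nuclei and average by gland as planned.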